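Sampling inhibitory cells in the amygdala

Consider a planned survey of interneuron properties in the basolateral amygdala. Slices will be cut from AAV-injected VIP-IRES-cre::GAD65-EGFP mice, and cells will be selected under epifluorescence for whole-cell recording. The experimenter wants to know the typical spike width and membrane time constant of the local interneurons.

Most people would patch green cells and average them all. In this preparation, however, about a quarter of those recordings come from principal neurons. Check the reporter by co-staining spare sections for CaMKII and GABA, expecting CaMKII in around a third of green cells. Above all, classify every recorded cell by its firing pattern, fill it with 0.2% biocytin, and confirm its morphology when the fill is recovered. Report principal and unidentified cells separately, and admit only independently identified interneurons to the averages.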